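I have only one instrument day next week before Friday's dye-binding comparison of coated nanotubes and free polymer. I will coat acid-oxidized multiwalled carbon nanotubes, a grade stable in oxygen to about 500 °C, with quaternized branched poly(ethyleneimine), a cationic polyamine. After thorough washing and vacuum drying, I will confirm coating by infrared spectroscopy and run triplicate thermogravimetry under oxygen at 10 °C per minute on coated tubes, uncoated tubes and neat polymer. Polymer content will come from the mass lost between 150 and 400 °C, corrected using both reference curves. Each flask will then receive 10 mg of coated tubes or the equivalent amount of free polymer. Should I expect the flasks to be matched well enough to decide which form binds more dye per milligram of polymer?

The thermobalance records total mass lost, whatever its source. Converting that loss into polymer content, and then into a dose, assumes that polymer and tubes decompose together just as they do separately. Neither reference curve tests this, and infrared spectroscopy only confirms that a coating is present.

Water is a minor concern. Quaternary ammonium polymers are hygroscopic, but vacuum drying and starting the window at 150 °C exclude most of it. Acid-oxidized tubes also shed surface groups within the window, but that loss is usually a few percent and the uncoated reference largely corrects it.

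Early burning of the tubes is more serious. Their stability to 500 °C applies to bare material. Once coated, they touch a polymer that oxidizes exothermically and yields reactive fragments, so in oxygen, local heating and chemical attack could start consuming the already defective walls below 400 °C. That carbon would be counted as polymer, and triplicates could agree closely while sharing the error.

For illustration, suppose the material is 20 percent polymer, with neat polymer losing 80 percent in the window and bare tubes 3 percent. The expected loss is 18.4 percent. If a further tenth of the tubes burns, this becomes 26.4 percent, and the calculated content is 23.4 divided by 77, or about 30 percent. The free polymer flask would receive 3 mg against 2 mg on the tubes, and coated tubes of equal true capacity would appear to bind a third less per milligram. Such an error could reverse the ranking.

The flasks should therefore not be assumed to match. Early combustion is a credible risk, though far from certain, and one instrument day leaves no room to repeat the series. Run all three materials under nitrogen instead, which prevents the tubes from burning, and set Friday's doses from those curves. Because the polymer may char differently on tubes, reserve dried portions of each material for elemental nitrogen analysis, and treat a narrow difference in binding as provisional until it confirms the loading.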